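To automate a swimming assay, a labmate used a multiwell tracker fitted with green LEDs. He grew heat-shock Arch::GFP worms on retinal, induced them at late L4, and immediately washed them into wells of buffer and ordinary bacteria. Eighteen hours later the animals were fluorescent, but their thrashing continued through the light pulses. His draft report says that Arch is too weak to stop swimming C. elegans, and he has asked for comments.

That report would blame Arch's strength when the protein probably lacked its cofactor. Free retinal seems to become insufficient about 6 hours after washing, well before Arch reaches full effect at about 12 hours. He should repeat the run with worms kept on 500 µM all-trans-retinal food in the dark for 24 hours after induction, then fill the wells. Loaded Arch lasts at least a day. Because the depletion time is only inferred, he should also feed day-old nonresponders retinal for 3 hours and see whether light then stops them.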